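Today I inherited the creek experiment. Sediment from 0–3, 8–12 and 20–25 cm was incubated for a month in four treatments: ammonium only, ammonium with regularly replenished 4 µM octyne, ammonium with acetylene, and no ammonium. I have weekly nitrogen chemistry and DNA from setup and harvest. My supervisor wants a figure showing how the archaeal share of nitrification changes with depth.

Check each depth for bacterial growth under octyne before plotting any shares. That is my first job, because this dose can leave a tenth to over half of bacterial activity intact. Weaker inhibition near the surface would look just like a greater archaeal contribution there. That range rests on limited modeling evidence, so I need values for this creek.

I'll quantify both groups' amoA at setup and harvest. If bacterial copies and nitrate both climbed under octyne, I'll abandon subtraction and fit all four treatments together, one depth at a time.

Each population oxidizes ammonia at r = f × vmax × B × C/(K + C), with maximum cellular rate vmax, density B, ammonium C and half-saturation K. Its growth is yield times r, less decay. I'll assume three gene copies per bacterium and one per archaeon, fix f at one without inhibitor and zero with acetylene, and estimate bacterial f under octyne, using literature priors for the kinetics.

My figure will show shares from the integrated uninhibited rates, with each depth's f beside them.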